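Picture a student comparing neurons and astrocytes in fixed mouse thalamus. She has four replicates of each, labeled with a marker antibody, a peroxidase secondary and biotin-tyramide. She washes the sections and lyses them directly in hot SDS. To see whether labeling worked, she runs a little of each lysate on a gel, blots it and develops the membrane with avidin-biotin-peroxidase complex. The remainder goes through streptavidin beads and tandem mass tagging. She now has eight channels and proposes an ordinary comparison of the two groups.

Is she right? You heard the word avidin, so it is worth asking where that avidin went.

Often people check labeling on the sections themselves, using the complex and a chromogen such as Deep Space Black. One replicate then has a different history from the others, and they are tempted to throw it away for fear that its biotin is blocked. That generally sacrifices precision for nothing. After hot SDS lysis, tissue stained with that pair of reagents can still be enriched, so you keep it and confirm that it resembles its unstained partners.

Now follow our student's samples. Her avidin touched only a membrane. The protein on that membrane never went back into a tube, and everything that reached the beads was free of both avidin and chromogen. She has no stained replicate to make a decision about, and no staining term to put in her model.

So yes, she is right. She should inspect channel totals, normalize, look at the clustering as she would in any experiment, and compare four with four, taking account of which animals supplied them.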